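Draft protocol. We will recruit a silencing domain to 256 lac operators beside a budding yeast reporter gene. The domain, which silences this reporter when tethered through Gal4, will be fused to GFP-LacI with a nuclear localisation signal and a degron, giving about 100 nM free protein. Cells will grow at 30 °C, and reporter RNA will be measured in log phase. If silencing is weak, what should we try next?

Comments. The natural fear is that this reporter resists the domain, but it responds when Gal4 does the tethering.

I would look instead at how the protein is kept scarce: it is continually destroyed, although its job is to stay attached to something. If destruction reaches bound molecules, a site can fall vacant by two routes, release and degradation. The second matters most for a binder that seldom lets go.

LacI is such a binder, so the array may carry far less silencer than the free concentration suggests. You could end up discarding a good fusion that was hardly present at the gene.

Equal free concentrations need not fill operators equally. Near 100 nM, a degron can leave GFP-LacI spots about fifteenfold dimmer than stable protein does, probably through this extra off-rate, though direct interference by the degron may contribute. The loss for your fusion has to be measured, so proceed as follows.

1. Remove the degron, and keep the protein scarce with a weak promoter.
2. Image a range of expression levels at identical settings, including unlabelled cells for autofluorescence.
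3. Plot background-subtracted spot intensity against the surrounding nuclear signal, separately for the old and new fusions.
4. Choose the lowest expression of stable protein that comes near the plateau, and repeat the RNA measurement there.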